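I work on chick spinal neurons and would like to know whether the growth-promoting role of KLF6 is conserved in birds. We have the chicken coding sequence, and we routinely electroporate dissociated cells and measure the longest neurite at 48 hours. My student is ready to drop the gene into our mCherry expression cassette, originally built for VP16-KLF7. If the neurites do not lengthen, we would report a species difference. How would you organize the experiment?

The lengths you record will be a product of both the gene's biology and the way you express it. If your cassette joins the insert to mCherry through 2A, an apparent species difference could be a cloning artifact. That linkage can remove the bulk of KLF6's effect in rat neurons, despite being fine for the related VP16-KLF7.

First, have your student make CMV plasmids for unmodified chicken KLF6, stop codon included, and for EBFP as the inert comparison. Next, combine four parts of either with one part of an independent EGFP plasmid, matching total DNA between groups. Verify by immunostaining that green neurons contain extra KLF6, using an antibody that recognizes the chicken protein. At 48 hours, trace βIII-tubulin in at least 200 green neurons per condition, and analyze culture means from three or more separate preparations. Include a slower-growing developmental stage if you can, because rapid baseline growth may hide a gain.

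Support for the 2A problem is slim and does not extend to birds. Adding the cassette version as a third group would show whether it applies, but base any claim about conservation on the untagged gene.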